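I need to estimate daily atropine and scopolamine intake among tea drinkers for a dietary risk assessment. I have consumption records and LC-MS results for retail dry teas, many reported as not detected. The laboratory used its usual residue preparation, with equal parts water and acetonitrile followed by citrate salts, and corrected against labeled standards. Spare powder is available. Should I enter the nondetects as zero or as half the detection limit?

Have the spare powder extracted with acetonitrile alone before choosing either substitution. Adding water in that preparation can markedly depress these alkaloids' peaks, most likely because citrate leaves them protonated and they go out with the aqueous waste. Some nondetects may therefore be measurable contamination. Zeros would understate intake, while needlessly high detection limits would make your estimate depend heavily on the substitution. Labeled standards cannot rescue a missing peak.

Ask for 2.5 g of unwetted tea plus standards in 20 mL of acetonitrile, vortexed for a minute and shaken for about 30 minutes. About 1.6 g of citrate salt mixture follows, then centrifugation, cleanup and concentration.

The basis for this is narrow, mainly spiked green tea. The laboratory should compare raw spike areas from both preparations in your tea types, at matched acetonitrile volumes, and retain hydration only where it proves worthwhile. It should also verify naturally contaminated material against an acidified aqueous methanol extraction.

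Then calculate intake as concentration times dry tea consumed, allowing for transfer into the brew. Bracket remaining nondetects between zero and the verified limit.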